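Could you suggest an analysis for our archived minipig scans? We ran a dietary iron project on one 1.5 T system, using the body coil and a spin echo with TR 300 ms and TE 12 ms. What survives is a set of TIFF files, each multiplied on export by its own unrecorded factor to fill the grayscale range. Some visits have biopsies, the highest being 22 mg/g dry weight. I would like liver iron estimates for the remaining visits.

Most people would begin by dividing liver intensity by paraspinal muscle intensity, and you should too. That habit can backfire at short TR and modest iron when all images share one intensity scale, because it adds muscle variability while correcting very little. Each of your files has its own multiplier, though. Raw values cannot be compared, whereas a ratio within one file cancels the multiplier.

First, choose a central slice from each visit. Average about 10 × 10 mm of even liver tissue, avoiding vessels and artifacts, and divide by the average of a similar muscle patch. Call this Q.

Next, use the biopsied visits to fit ln(iron) = a + b × Q. Include pig as a random effect and allow the residual spread to depend on Q.

Then hold out entire pigs and graph their percentage errors against biopsy. The approach has had little validation, so this tells you how far to trust it.

Finally, report exp(a + b × Q) for the other visits, flagging anything beyond your calibrated range.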